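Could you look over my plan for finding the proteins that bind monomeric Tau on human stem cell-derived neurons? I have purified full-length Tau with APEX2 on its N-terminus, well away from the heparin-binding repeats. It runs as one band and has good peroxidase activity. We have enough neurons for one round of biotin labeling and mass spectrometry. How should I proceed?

Make the C-terminal fusion before spending those neurons. N-terminal APEX2 can abolish Tau's surface binding despite intact repeats, probably by covering a membrane-binding region, although that mechanism is unproven. Neither purity nor enzyme activity would reveal this.

Titrate both fusions and free APEX2 on neuroblastoma cells at matched concentrations around 200 nM. Incubate for 30 minutes at 4 °C without serum, wash cold, and immunoblot beside the inputs. Subtract the free enzyme signal at each dose. Label your neurons with the fusion whose remaining signal rises with dose, most likely the C-terminal one.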